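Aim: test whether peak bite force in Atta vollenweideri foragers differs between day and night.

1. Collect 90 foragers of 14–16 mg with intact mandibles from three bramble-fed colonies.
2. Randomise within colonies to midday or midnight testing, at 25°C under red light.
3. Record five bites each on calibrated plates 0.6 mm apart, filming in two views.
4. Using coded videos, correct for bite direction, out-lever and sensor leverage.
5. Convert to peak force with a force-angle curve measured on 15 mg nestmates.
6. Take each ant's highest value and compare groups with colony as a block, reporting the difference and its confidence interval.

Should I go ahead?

Bite force depends on muscle size, mandible opening and the point of contact, so the first question is whether any of these could masquerade as an effect of time. Leaf-cutter colonies may send out differently sized workers by day and night, but the narrow mass window and random allocation remove that route. If force scales roughly with mass to the two-thirds power, the whole window spans only about 9% in force, spread across both groups.

Geometry deserves a closer look. Fixed plates impose different opening angles depending on head size and where an ant grips them, and muscle force varies with fibre length. Raw readings could therefore understate capacity or reflect posture alone. However, two camera views allow direction and leverage to be recovered, and the force-angle curve deals with opening. Borrowing that curve would be doubtful across the full worker size range, but it comes from nestmates of essentially the same mass. Any remaining error should affect both groups similarly.

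Motivation is another concern, because an ant need not bite as hard as it can. Taking the best of five bites limits the influence of weak attempts and fatigue, while equal numbers of attempts keep the upward bias of a maximum comparable. A daily change in effort could still contribute, but that would be a real difference in peak voluntary force and falls within the aim. Temperature and lighting are matched, so neither warmer muscle nor any residual sensitivity to red light is a likely source of a false difference. Shared diet, intact mandibles and blocking cover feeding history, damage and colony differences.

None of these risks seems likely to distort the comparison, and the confidence interval will show how large a difference remains plausible in these colonies. With fairly high confidence, the study should go ahead as planned.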